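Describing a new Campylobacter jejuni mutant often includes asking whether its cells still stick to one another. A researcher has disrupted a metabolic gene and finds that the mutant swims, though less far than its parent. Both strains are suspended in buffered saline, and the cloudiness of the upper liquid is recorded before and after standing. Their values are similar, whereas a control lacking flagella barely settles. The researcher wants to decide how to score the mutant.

The telling detail is that swimming is reduced but still present. Any flagellar defect is probably partial, and a partial defect can pass unnoticed in phosphate-buffered saline (PBS).

**1. Why does the successful control leave the matter open?**

It shows only that the test distinguishes normal cells from cells with no flagella. A population retaining some flagella may clump well enough to match its parent in PBS, and even in plain Mueller-Hinton (MH) broth. Adding 0.002% Tween-20 to MH broth can bring the difference into view. Timing matters as well, since a gap visible after one day may fade after two.

**2. How is the more revealing comparison set up?**

Grow the parent, an aflagellate control and ideally three independent mutant clones overnight on MH agar. The separate clones guard against phase variation. Harvest into MH broth and adjust to an OD600 of 1.0, making three 5 mL glass tubes per strain. Each receives 10 µL of 1% Tween-20.

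Take the uppermost 1 mL straight away for the initial OD, blanking with the same medium. Let the tubes rest in air at room temperature, then carefully read the uppermost 1 mL at 24 and 48 hours. Express autoagglutination as 100 × (initial OD − later OD) / initial OD. Score the mutant on the 24-hour value, where a partial defect falls between the two reference strains.

**3. How far can that score be trusted?**

These conditions rest on little evidence, and a negative result in one medium never establishes normal flagella. Include PBS and detergent-free broth in a pilot. If parent and mutant have both cleared at 24 hours, read separate tubes sooner, although it is unknown whether early readings rescue PBS. Settle on conditions, repeat from fresh growth and disclose all media tested. Finally, complement the mutation, count flagella by electron microscopy and measure swimming in 0.4% MH agar, since other agars can even reverse a swimming difference.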